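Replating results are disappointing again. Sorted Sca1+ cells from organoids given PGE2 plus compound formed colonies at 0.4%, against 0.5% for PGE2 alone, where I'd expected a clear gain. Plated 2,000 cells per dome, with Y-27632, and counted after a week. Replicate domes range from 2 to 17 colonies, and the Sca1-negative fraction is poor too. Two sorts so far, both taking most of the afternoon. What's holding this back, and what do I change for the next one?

The likeliest problem is that the cells are being damaged during dissociation and the long sort, since the Sca1-negative fraction does badly too. You can't judge the compound yet: 0.4% versus 0.5% is 8 versus 10 colonies, well within your scatter.

I'd make these changes, in order of priority:

1. Shorten the handling. Use TrypLE for about 5 to 10 minutes at 37 °C, stopping once you have mostly single cells. Keep them cold with 10 µM Y-27632 throughout, and add DNase to limit clumping. Stagger the samples, alternate treatment order and aim to plate each within an hour or so.
2. Sort gently. Use a 100 µm nozzle at about 20 psi, exclude dead cells and doublets, and collect into complete medium in BSA-coated tubes.
3. Support the single cells. They grow poorly in plain ENR, so add 50% Wnt3a conditioned medium, Wnt surrogate or 3 µM CHIR99021 for the first three or four days, identically in all groups.
4. Tighten the plating. Sorter counts often overstate recovery, so recount live cells after spinning. Plate four to six domes per group from one well-mixed suspension, at around 5,000 cells each.

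Before another full experiment, run a pilot from one digest. Plate cells immediately, after an afternoon on ice, and after a mock sort, each with and without extra Wnt. Loss on ice implicates the wait, and loss only after sorting implicates the sorter. If even fresh cells fail, look to the digest, or to the medium if Wnt rescues them.

Once controls reach a few percent, compare treatments across at least three independent sorts. Record the Sca1+ percentage and yield too, because the compound might make more of these cells without making each one more clonogenic. If sorting stays too harsh, use magnetic enrichment, or replate unsorted cells and measure Sca1 on an aliquot.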